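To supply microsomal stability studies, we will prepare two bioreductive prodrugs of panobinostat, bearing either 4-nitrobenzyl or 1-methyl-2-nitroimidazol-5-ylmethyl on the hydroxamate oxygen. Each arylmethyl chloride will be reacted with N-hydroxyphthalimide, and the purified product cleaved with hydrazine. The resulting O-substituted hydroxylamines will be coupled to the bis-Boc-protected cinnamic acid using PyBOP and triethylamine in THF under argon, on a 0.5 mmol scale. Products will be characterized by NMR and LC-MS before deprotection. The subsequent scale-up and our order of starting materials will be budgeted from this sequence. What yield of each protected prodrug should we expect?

At 0.5 mmol, each coupling can give roughly 350 mg of protected prodrug and needs only about 85 mg of hydroxylamine per equivalent. Three ordinary steps at 80, 80 and 65 percent would give about 40 percent overall. The question is whether both series deserve those numbers.

Both chlorides should alkylate N-hydroxyphthalimide readily. The Boc groups tolerate triethylamine and mask the competing nitrogens, and acylation by the activated cinnamate should outrun conjugate addition. O-(4-Nitrobenzyl)hydroxylamine is a familiar, isolable reagent, so little threatens that series.

The nitroimidazole has less margin at the hydrazine step. Its nitro group sits on an electron-poor carbon between two nitrogens, where nucleophilic displacement is possible, and it is more easily reduced than a nitrobenzene, by roughly a tenth of a volt. Reduction triggers the very fragmentation for which the group was chosen. Phthalimide cleavage may well be faster, but even one spare equivalent of hydrazine could damage much of the product. Whatever survives is a polar molecule of mass 172, easily lost in aqueous washes, while carrying it forward crude lets residual hydrazine compete for the activated acid. Excess reagent would cover modest losses, but not extensive decomposition. This is an inference from structure, and the mechanism is uncertain, but failure seems likely enough that a shared yield estimate is unsafe.

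For the nitrobenzyl prodrug, expect about 50 to 70 percent in the coupling, or 175 to 245 mg, with reasonable confidence. For the nitroimidazole prodrug, expect little or possibly no isolable product, and budget nothing from this sequence. That compound is better planned through direct O-alkylation of the Boc-protected hydroxamic acid with the chloride, which avoids both hydrazine and the free hydroxylamine. One small trial of that alkylation should set the yield before the scale-up order is placed.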